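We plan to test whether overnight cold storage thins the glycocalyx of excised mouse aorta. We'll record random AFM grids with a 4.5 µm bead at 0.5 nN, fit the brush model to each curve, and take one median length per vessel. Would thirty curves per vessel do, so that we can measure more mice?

Your curve budget rests on one model being true everywhere you sample. When a structure is imposed, the adjustable numbers bend to accommodate it. Psychologists meet this when they fit a preset number of attracting points to people's memories of dot positions: neighbouring regions can merge into one misplaced point.

You are presetting one kind of surface, but excised endothelium has covered and bare patches. Bare cells often stiffen with depth, which the model reads as a short brush on a stiff cell. If storage strips patches, even your median will fall, and you will report thinning where the surviving coat may be unchanged.

Budget for hundreds of curves, because you need to classify them before interpreting them. Fit a two-component Gaussian mixture to log length and log deep modulus, measured near maximum load. Check that two clusters exist and map into patches. For each vessel, report the fraction in the long, soft cluster as coverage, and take length from that cluster alone.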